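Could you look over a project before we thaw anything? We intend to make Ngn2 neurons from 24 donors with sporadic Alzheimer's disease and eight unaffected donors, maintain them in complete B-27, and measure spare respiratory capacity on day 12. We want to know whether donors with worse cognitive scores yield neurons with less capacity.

Settle the medium first, since it could flatten the differences you hope to correlate. Presenilin-mutant Ngn2 neurons match controls at day 12 in antioxidant-rich medium. In a reduced-antioxidant recipe they show a deficit by day 20, or by day 12 with miR-9/9* and miR-124 co-induction. Antioxidants may cushion a stress in the mutant cells, or the recipe's other changes, such as extra dibutyryl-cAMP, may produce the gap. Findings vary among groups, and sporadic disease might behave differently, so run a pilot.

1. Choose a few patient and control lines without consulting their scores.
2. Withdraw doxycycline on day 5 and split each between your medium and Neurobasal Plus containing 2% B-27 minus antioxidants, 1% each of CultureOne and GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days.
3. On days 12 and 20, count cells and divide maximal by basal respiration, both corrected for non-mitochondrial consumption.

If the recipe opens or widens a patient deficit in two independent batches and controls stay healthy, use it for the cohort on the clearer day. Otherwise, proceed in complete B-27.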